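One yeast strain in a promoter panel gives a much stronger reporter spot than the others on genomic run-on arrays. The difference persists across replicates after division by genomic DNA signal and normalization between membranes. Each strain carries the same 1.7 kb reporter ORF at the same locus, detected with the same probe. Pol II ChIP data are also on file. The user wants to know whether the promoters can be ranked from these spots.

Run-on signal arises when polymerases already on a gene add labeled nucleotides to their transcripts, which then bind the probe. Spot intensity therefore reflects the number of active polymerases, along with gene length and probe position.

Those last two factors cause trouble when genes of different lengths are ranked. Run-on signal decreases with length faster than Pol II ChIP signal, even after genomic DNA normalization, and the gap between their length curves then needs subtracting within each probe design. In this panel, however, every value comes from an identical ORF and probe. Any such factor is shared by all strains and cannot change their order.

Rank the promoters directly. Average the normalized reporter values for each strain, divide by the value for the reference promoter, and report the ratios with their replicate variation. As usual, confirm that the bright spot is unsaturated and that the faint ones exceed background. If so, read the stronger spot as greater nascent transcription of the reporter, assuming similar elongation speed among strains. No length adjustment is needed.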